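A single sugar chain on the HIV envelope protein can shield its receptor-binding site from antibodies. Cells covered in properly processed protein then barely stain, and seem to make very little. Antibodies directed elsewhere reveal how much is there.

In electron microscopy, some antibody fragments appear on lone envelope subunits but never on the three-subunit assembly. Neighbouring subunits probably cover their site, and an assembly that opens more easily can show them bound.

Both methods report what is reachable, which may be less than what exists.

**Exercise**

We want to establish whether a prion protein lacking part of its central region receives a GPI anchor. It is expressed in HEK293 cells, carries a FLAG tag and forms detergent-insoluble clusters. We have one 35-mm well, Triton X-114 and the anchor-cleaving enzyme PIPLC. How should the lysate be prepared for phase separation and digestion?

**Solution**

The lipid anchor corresponds to the antibody's site, the detergent to the antibody, and the clustered protein to the obstructing sugar or subunits. Expect a substantial minority to remain aqueous without enzyme, probably because its lipid is buried. That material would wrongly be called unanchored.

Probing a different site won't help, because the lipid itself is the question. Denature before the first separation. This brings a complication that the antibody cases cannot predict: PIPLC fails in about 0.5 M guanidine, so the denaturant must be removed.

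Mix 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine, and leave for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% detergent. Warm to 37°C, spin unchilled, and thoroughly remove the aqueous phase. Dilute the remaining 50 µL with 550 µL of 0.1% detergent, reaching about 0.04 M guanidine. Digest with or without 8 U PIPLC for 2.5 hours, separate again, and look for enzyme-dependent loss from detergent.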